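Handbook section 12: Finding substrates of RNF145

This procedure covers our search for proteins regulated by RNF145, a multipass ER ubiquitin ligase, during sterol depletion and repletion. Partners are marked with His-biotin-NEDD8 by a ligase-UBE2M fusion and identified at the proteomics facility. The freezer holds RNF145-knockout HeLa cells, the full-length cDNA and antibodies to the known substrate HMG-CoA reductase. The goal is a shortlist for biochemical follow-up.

The customary design deletes only the RING, to preserve localization and substrate contacts. Its weakness is that a multipass ligase treated this way can yield an expressed but almost inactive fusion. Choose the construct by activity instead.

1. **Clone about three RING-free fusions together.** Use the smallest cytosolic segment that could bind substrates or ubiquitin chains, a longer version including any adjacent binding region, and the full RING deletion. Keep segments annotated only as binding ubiquitination machinery, because these can suffice to label even membrane-anchored proteins.
2. **Express each with tagged NEDD8 in the knockout line.** This removes competition from native ligase. Include unfused RNF145 to define background.
3. **Blot for each fusion.** This distinguishes missing protein from inactive protein.
4. **Require both increased total NEDD8 conjugates and modification of the reductase.** This is the deciding step. The first result shows that transfer occurs, and the second shows that it reaches a real substrate. Correct localization cannot replace either.
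5. **Screen two passing constructs where possible.** Purify on nickel and then streptavidin to reduce contaminants. Fragment boundaries affect recovery, and more identifications do not establish better specificity.
6. **Check for known partners, and run unfused UBE2M and a binding-defective fragment.** These help assess background, since the false-positive rate is unknown.
7. **Validate with intact RNF145.** Use endogenous co-immunoprecipitation, purified-protein binding, and denaturing ubiquitination assays after altering ligase levels, because a fragment may tag proteins the whole enzyme never ubiquitinates.

Support for short fusions is qualitative and comes from AMFR, where the effects of length and anchoring remain unseparated. Soluble pieces may also miss recognition within the membrane. If the long RNF145 fusion passes step 4, keep it.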